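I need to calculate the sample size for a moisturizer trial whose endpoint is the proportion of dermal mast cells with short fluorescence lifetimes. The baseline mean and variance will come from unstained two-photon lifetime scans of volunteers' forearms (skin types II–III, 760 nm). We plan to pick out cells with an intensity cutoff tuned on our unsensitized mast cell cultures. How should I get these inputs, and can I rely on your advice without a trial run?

You can rely on the brightness order. In skin like this, presumed mast cells with short lifetimes are roughly two and a half times brighter than long-lifetime ones. Unsensitized cultures rank them the other way, so your cutoff may drop long-lifetime cells and inflate the baseline. Whether it actually does takes a pilot to find out.

Scan a few forearms, including faint objects in collagen gaps. Fit two exponentials and sort by amplitude-weighted mean lifetime, initially below 800 ps and above 1,000 ps. At matched depth and power, see whether the dimmer group's photon counts reach your cutoff or background.

If they do, try a lower cutoff, more binning or longer exposure at fixed, safe power. None is proven to recover mast cells, and longer exposure needs a separate safety check. Examine each addition's size, shape, granularity and lifetime, since elastin, dendritic cells and macrophages can intrude.

If the faintest cells clear both levels comfortably, use your baseline as measured. If adjustment shifts it, report it as setting-dependent and size the trial using the adjusted settings.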